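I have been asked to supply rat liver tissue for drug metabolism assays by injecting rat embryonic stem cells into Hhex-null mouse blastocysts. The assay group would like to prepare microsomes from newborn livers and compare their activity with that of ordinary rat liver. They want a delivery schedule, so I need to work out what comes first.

Newborn tissue requires rescued embryos to survive to birth. In Osr1-null mice, rat kidneys need over roughly 30–40% tail chimerism, yet strong chimeras don't outlive E14.5. If rat cells cause those deaths by disturbing the heart, my hosts could suffer too, and successful liver rescue would look like failure at birth.

I can't borrow the kidney numbers. I'll open a few litters soon after liver budding and two near term, record viability and genotype, and plot liver formation against tail chimerism from flow cytometry. I'll promise newborn tissue only once I see rescued nulls surviving.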